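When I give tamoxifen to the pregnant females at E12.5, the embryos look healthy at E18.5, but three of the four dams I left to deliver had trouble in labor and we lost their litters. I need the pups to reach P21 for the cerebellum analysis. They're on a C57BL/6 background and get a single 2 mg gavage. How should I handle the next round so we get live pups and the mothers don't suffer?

I'd deliver the next litters by planned cesarean and foster the pups. Tamoxifen in mid-gestation commonly disrupts labor, and healthy E18.5 embryos suggest that delivery is your main problem. This also preserves your labeling conditions. Tell your vet about the losses and get the procedure approved first.

- Mate foster females, ideally experienced CD-1 mothers, one to two days ahead of your dams. Set up two per litter, since not every plug takes.
- Deliver as near term as you can before labor, usually late on E18.5 to E19 in C57BL/6, counting noon on plug day as E0.5.
- Have a trained person euthanize the dam by cervical dislocation, since anesthetics and CO2 depress the pups' breathing, and remove the pups within a couple of minutes.
- Clear the membranes, nose and mouth, then rub gently with a swab on a 37°C pad until they are pink and breathing regularly.
- Roll them in the foster's bedding and replace most of her litter, keeping six to eight in total. Coat color will identify yours. Check for milk spots after a few hours and again next morning.

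If fostering isn't possible, pilot 1 mg tamoxifen with 0.5 mg progesterone in two or three dams. Expect less labeling and only partial protection, and avoid progesterone near term because it delays labor. If that labels too few cells, a sensitive reporter such as Ai14 can help.

Check any dam left to deliver every few hours from E18.5, with a foster ready. Unproductive straining, a stuck pup, heavy bleeding or a cold, hunched mother calls for immediate veterinary help or euthanasia and pup rescue. Agree on a cutoff for overdue dams too, around E19.5.

Give your controls the same tamoxifen, delivery and fostering, and record pup weights. Much of cerebellar growth is postnatal, so differences in rearing could look like a phenotype at P21.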